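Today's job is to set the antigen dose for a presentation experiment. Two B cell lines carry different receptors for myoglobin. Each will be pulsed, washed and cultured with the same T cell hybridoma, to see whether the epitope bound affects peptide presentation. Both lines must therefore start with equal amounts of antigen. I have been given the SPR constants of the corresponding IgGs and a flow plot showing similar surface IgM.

Everything downstream rests on equal loading, so what do I really know about it? The constants describe soluble IgG. As membrane IgM, the apparently weaker antibody could hold more myoglobin through the washes. Neither a monomeric antigen nor similar IgM levels rules that out, and I could mistake unequal capture for an epitope effect.

I need loading curves from the lines themselves. I will stain receptors with a Fab to avoid crosslinking, use one narrow expression gate, and titrate myoglobin to saturation. After quick, uniform washes, I will detect it with an antibody that competes with neither receptor. A nonbinding line gives the background, and occupancy is (signal − background)/(saturated signal − background). From those curves I can read off doses that load both lines equally.

I also need retention. I will load singly biotinylated myoglobin, add excess unlabeled protein, fit an exponential decay above background, and calculate the half-life as 0.693/koff.

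Few reversals are documented, and their cause is unknown. These measurements will tell me whether my pair is affected.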